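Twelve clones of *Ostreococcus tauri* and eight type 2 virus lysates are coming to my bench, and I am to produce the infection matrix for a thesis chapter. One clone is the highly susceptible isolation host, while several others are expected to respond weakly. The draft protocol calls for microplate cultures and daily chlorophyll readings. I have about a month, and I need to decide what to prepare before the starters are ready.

The essential step is to test every pair in soft agarose as well as in liquid. Weakly susceptible clones of this alga can be cleared on plates while showing no lysis in wells. On those clones, the draft protocol could miss up to about half of the plate positives. Comparing formats on the isolation host alone would be tempting, but they can agree there and still disagree elsewhere.

I don't know the cause. Growth in agarose might alter susceptibility, runs might vary, or a spot might deliver a higher effective dose. I need a procedure that assumes none of these.

1. I will split each starter and lysate between the two assays and keep light and temperature the same.
2. For plates, I will embed cells in medium with 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing at 7 days.
3. For liquid, I will prepare triplicate 200 µl cultures with 10^6 cells and 10^7 virus particles per ml. I will follow chlorophyll fluorescence against uninfected controls for 15 days and inspect the entire curve, since lysis can be slow or followed by regrowth.
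4. Where the results differ, I will repeat both with tenfold dilutions and a virus-free filtrate control. Discrete plaques would indicate propagation. Clearing only in concentrated spots would leave infection unconfirmed. If a higher dose brings lysis in liquid, I will try standardising the dose first.

I will also watch for pairs that lyse only in liquid, although the evidence for that pattern is thin. Running two assays catches more positives, but it does not itself tell me which reflect productive infection.

The matrix is the chapter's main result, so I will prepare materials for all 96 pairs in both formats and present two matrices, each with its dose and with negatives labelled "no lysis detected".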